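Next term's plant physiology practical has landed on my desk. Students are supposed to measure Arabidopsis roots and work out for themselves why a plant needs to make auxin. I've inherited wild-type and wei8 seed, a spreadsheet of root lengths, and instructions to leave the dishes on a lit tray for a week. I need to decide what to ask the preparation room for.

Following those instructions would give the class two nearly identical sets of roots. I'll request plates standing on edge, kept dark for three days and then continuously lit for four. Students should then see wei8 roots straying from the downward path, with deteriorating meristems under the microscope. I must underline "on edge", because flat dishes show much less even after the dark period.

This effect is known chiefly from one group's pictures, so I'll rehearse with both genotypes side by side and count how many seedlings show it.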